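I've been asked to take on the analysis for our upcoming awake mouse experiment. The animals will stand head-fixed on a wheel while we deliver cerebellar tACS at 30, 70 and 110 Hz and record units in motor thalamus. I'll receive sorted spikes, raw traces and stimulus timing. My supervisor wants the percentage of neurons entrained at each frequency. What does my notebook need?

Above all, I'll score each unit's N spike phases θ twice at every frequency, as |mean(exp(iθ))| and |mean(exp(2iθ))|. In anesthetized rats, this stimulation often produces two opposite firing peaks, which cancel in the first score and align in the second. Whether awake mice do this isn't established, so I'll plot histograms and look. If the doubled score passes the cutoff and leads, I'll check waveforms and residual artifact across phases, cleaning and rescoring if necessary. My percentages will count units whose larger score exceeds a conservative 4.2/√N.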